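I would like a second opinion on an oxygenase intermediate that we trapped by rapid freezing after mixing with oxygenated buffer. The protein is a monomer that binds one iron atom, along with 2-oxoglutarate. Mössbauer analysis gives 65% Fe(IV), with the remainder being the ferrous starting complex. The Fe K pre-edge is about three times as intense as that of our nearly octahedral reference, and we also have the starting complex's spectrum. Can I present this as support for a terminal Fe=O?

Yes, that reading is appropriate. A strong pre-edge becomes ambiguous when two irons share oxo bridges, because short, unequal bridge bonds can produce as much 3d–4p mixing as a terminal oxo. Your protein holds a single iron, so there is no bridged core to offer that explanation. In an oxygen-activating mononuclear enzyme, Fe(IV) with an intense pre-edge is good evidence for a ferryl group.

Proceed with the ordinary analysis.

1. Compare successive scans and discard any that show photoreduction.
2. Calibrate the energy against iron foil and normalize each spectrum to a unit edge jump.
3. Subtract 0.35 times the starting complex's spectrum and divide the remainder by 0.65 to isolate the intermediate.
4. Fit the background and pre-edge peaks identically for sample and reference, carrying the uncertainty in composition into the area.
5. Compare the corrected area and energy with those of established mononuclear Fe(IV)=O complexes.

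You can then report the pre-edge and Mössbauer data together as supporting a terminal oxo. If you also want its bond length, fit the EXAFS, where you should expect a short oxygen shell a little above 1.6 Å.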